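A hasty reader sees a binding sensor's signal fall quickly and concludes that antigen leaves its antibody quickly. But antigen can apparently dislodge antibody fragments held to the chip by a single tag, for reasons unknown, and the sensor registers that lost mass too. More generally, when something assumed to be fixed comes loose, its departure gets mistaken for a property of the system.

Exercise.

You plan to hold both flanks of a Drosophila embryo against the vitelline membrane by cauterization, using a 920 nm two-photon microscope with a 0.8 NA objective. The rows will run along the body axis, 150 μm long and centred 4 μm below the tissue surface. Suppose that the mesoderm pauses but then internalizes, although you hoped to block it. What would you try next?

Solution. This design also treats an attachment as permanent, although the process being measured could undo it. The pinned cells match the antibody fragments, and the membrane matches the chip. The resemblance is one of logic only, since here the disturbance is mechanical traction. Unrecognized detachment would make internalization look independent of flank movement.

With a 1,030 nm laser and a 1.1 NA objective, anchors focused 2–5 μm into the tissue yield after initial resistance, while those at the epithelium–membrane interface persist through invagination. Depth is therefore the first suspect, although these different optics need testing. Make rows at the interface, following its curve, and calibrate power and exposure on spare embryos. Compare them with 4 μm rows, using kymographs that span all of invagination. If depth is responsible, the deeper rows should resume ventral movement while the interface rows stay still. Inspect the sides separately, because one release can be enough to let the mesoderm in.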